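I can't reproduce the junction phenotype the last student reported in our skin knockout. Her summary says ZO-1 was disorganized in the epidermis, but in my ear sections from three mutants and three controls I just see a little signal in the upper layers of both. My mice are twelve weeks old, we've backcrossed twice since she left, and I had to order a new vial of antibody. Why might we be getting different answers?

Most likely your staining isn't yet showing what she scored. Epidermal tight junctions form in the granular layer, so a little upper-layer signal is what normal ZO-1 looks like in cross-section. Adult ear epidermis is so thin that a disorganized network could look much the same.

I would consider the causes in this order:

1. You may be using a different view or preparation. The ZO-1 honeycomb is only properly visible from above. Split an ear, float it dermis down on 3.8% ammonium thiocyanate for about 20 minutes at 37°C, peel off the epidermis, fix in cold methanol, and take confocal stacks.
2. She may have studied another age or site. Newborn back skin can show defects that adults compensate for, and some phenotypes appear only after wounding or inflammation. Match her conditions.
3. The new antibody may be weaker, particularly if it is polyclonal. Check the product and lot, then titrate on intestine, which should give crisp apical junctions.
4. The mice may have changed. Two backcrosses can shift modifier alleles or introduce a breeding error. Regenotype, including Cre if relevant, and confirm that the target is lost in the epidermis.

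Start by finding her raw images and notebook, or asking her, since that could settle the first two in an afternoon. Then stain any of her surviving blocks alongside yours. If her mutants still look abnormal with your vial, the antibody is fine and the difference lies in the animals or tissue preparation. If her controls now look worse than in her pictures, suspect the antibody or protocol.

If matched conditions give crisp honeycombs in both genotypes, score five or six mice per group blind. A negative result then would mean the phenotype doesn't hold on your current background, or was overcalled originally.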